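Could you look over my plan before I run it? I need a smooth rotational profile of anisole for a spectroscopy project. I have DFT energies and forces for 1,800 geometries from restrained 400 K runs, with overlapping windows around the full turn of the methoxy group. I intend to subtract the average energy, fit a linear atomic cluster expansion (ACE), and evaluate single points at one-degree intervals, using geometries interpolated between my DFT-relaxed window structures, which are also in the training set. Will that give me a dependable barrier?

A hasty review would wrongly reject your barrier because you subtract the average energy. That objection applies when a body-ordered linear model leaves its training data. Its interaction terms vanish as atoms separate, so centering makes free atoms as stable as the molecule, and even an unsampled torsional barrier can become an energy drop. Such jobs need one-body terms fixed to isolated-atom energies.

Your windows, however, cover the full turn, including the barrier top, and you will only evaluate points between known structures. This is interpolation, so keep your plan.

1. Set aside a block of frames from every window for validation.
2. Subtract the training mean from each energy, and fit energies and forces together.
3. Choose the regularization strength by validation error, and plot the residuals against angle so that a poor fit at the top cannot hide in the average.
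4. Calculate the profile, and report the barrier as E(maximum) − E(minimum).
5. Confirm a few intermediate angles with DFT.

Revisit the reference if you later stretch bonds or run hotter dynamics.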